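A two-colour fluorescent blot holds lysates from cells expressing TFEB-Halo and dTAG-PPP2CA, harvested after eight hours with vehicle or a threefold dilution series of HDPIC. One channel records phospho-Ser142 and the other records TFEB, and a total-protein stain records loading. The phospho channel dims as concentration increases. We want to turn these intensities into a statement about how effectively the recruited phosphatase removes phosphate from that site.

Let L be the material loaded, A the TFEB per unit material, and f the fraction phosphorylated at the site. Within the linear detection range, the signals are P = aLAf for phosphate, T = bLA for the whole TFEB smear, and C = cL for loading, where a, b and c are constants.

Dividing by vehicle values, marked 0, removes the constants:

(P/C)/(P0/C0) = (A/A0) × (f/f0).

Halving the protein therefore looks identical to halving its phosphorylation. This ambiguity is a practical one, since chloroalkane HaloTag-dTAG bridges can lower A dose-dependently without detectably changing f. Two other ratios separate the terms:

A/A0 = (T/C)/(T0/C0)

f/f0 = (P/T)/(P0/T0).

The procedure follows from these.

1. Calculate both at every dose. Check mobility against lambda-treated TFEB, about 20 apparent kDa lower. A change in A alone gives fading without movement.

2. Establish cause using active PPP2CA, inactive H118Q and dTAG alone, with transduction titrated to equalise expression. Recruited catalysis lowers f only with compound and active enzyme. Compound-driven depletion lowers A in all three.

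3. If only A falls, replace the bridge. Why Halo bridges fail on TFEB is unresolved, but the same enzyme dephosphorylates it rapidly through bromoTAG, dTAG and non-covalent BDPIC. Try 100 nM for two hours and titrate without presuming a hook effect. Nothing in the equations predicts which tags will work, so repeat the first two steps for every target and pairing.

4. Test whether the change depends on a bridged complex. The partners should co-immunoprecipitate, a 10- to 100-fold excess of a non-degrading ligand for either tag should compete, and BDPIC washout should restore mobility in roughly one to four hours.

5. Remeasure at endogenous expression, where the shift may be smaller. Since f does not measure activity, assay function too. TFEB can enter the nucleus while its target genes barely respond.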